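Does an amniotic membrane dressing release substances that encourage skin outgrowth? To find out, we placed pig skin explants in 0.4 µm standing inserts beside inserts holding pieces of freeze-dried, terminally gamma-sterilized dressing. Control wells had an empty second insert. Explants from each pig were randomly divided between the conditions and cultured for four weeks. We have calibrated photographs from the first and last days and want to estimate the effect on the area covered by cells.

Most people would begin by subtracting the starting area from the final area and comparing the groups. Considering how that area arises shows that this is right here.

Final area is the sum of the original explant, its net outgrowth, and any additional area occupied by cells from another source. Subtraction removes the first component but cannot distinguish the other two.

That becomes a problem when living tissue containing motile cells shares the well for weeks. Fibroblasts can appear in a neighboring standing insert after roughly three weeks, even with 0.4 µm membranes, and resemble native outgrowth. The observations are sparse and labs disagree, so with a living source you should check your own system using a species marker or stable label.

This dressing, however, was freeze-dried and terminally irradiated. It has no living cells to contribute. The third component vanishes, and the gain in area belongs to the explant. The calculation therefore proceeds as usual.

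1. Code the photographs to conceal treatment, and trace the outer cell boundary by the same rule in each.
2. Calculate each well's gain as G = final area − starting area.
3. Average G within each condition for each pig, because explants from one animal are not independent biological replicates.
4. Calculate D = mean dressing gain − mean control gain for each pig. This removes the outgrowth expected in ordinary medium.
5. Across n pigs, calculate the mean of D and its standard error, SD(D)/√n.
6. Check the differences for extreme values, then form a 95% confidence interval using the t distribution with n − 1 degrees of freedom.

An interval wholly above zero supports the conclusion that the dressing promotes the skin's own outgrowth through the shared medium.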